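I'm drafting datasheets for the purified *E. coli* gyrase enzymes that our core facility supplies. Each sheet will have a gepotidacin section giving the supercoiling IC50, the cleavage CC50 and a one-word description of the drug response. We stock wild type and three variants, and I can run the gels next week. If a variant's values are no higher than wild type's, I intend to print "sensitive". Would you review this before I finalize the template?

Add a field for net maximal cleavage. A gepotidacin-resistant gyrase variant can show no increase in either of your values while reaching only about an eighth of wild-type drug-induced cleavage. IC50 reports catalysis, and CC50 refers to the enzyme's own maximum, so your sheet would mislabel it.

You may wonder why its cleavage is so low. Probably the drug traps fewer cleavage complexes, though a less active enzyme or batch could explain some of the loss. You needn't settle that to choose the wording, because a collapsed plateau rules out printing "sensitive" either way.

To fill the field, titrate each variant beside wild type to saturation, using 100 nM holoenzyme, 10 nM negatively supercoiled plasmid and 0–25 μM gepotidacin for 20 minutes at 37 °C. Measure nicked DNA as a percentage of input and subtract that enzyme's drug-free reading. Print the resulting plateau next to wild type's, without scaling either to 100%.

Reserve "sensitive" for products with largely unchanged potency and plateau, and mark a collapse as "evidence of resistance".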